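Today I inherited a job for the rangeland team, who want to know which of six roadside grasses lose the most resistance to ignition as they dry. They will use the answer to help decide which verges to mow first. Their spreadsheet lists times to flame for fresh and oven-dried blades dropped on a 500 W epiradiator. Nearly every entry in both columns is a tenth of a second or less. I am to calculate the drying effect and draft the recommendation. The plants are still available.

The drying effect is fresh delay minus dry delay, so I need two measurable delays before I can advise anyone. These entries are no longer than it takes to drop a sample. Contact with the disc has probably overwhelmed any effect of water, and subtracting would misleadingly suggest that drying makes no difference.

I will remeasure with the blades resting on 2-mm mesh, roughly 1 cm clear of the heater. My starting conditions are 370–400 °C at the empty mesh, vertical airflow of 0.1 m/s, and 0.2 g of 2-cm segments. Support for that recipe is thin, so I will adjust the height until the driest blades give an unmistakable pause on video and the wettest still flame, then fix it. I am looking for delays of seconds.

Each new collection gets split. Half stays sealed and is tested within 48 hours, and half dries at 70 °C for at least 48 hours. I will plot each plant's delay difference against moisture, calculated as (fresh mass − dry mass)/dry mass.

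The mowing advice must wait, and it will note that leaf ignition does not establish how whole plants burn.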